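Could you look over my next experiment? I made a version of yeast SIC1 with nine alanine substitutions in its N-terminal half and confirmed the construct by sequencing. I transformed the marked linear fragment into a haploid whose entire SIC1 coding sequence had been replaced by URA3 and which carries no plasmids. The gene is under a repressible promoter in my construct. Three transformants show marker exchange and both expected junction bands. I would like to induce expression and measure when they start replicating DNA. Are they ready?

Yes, go ahead with the time course. An allele with scattered substitutions can lose some during integration when the cell holds a wild-type copy that can serve as a template for recombination or repair. That is a concern in a heterozygous deletion diploid, where a correct marker swap says little about the codons inside.

Your recipient is a haploid with the whole coding sequence removed and no covering plasmid. It has no wild-type SIC1 sequence to copy, and the fragment must recombine through the flanks, bringing the coding region in as one piece. Your sequenced construct, marker exchange and junction bands support the usual reading that the allele is in place.

Keep expression repressed while you grow the strains and finish your routine strain records. Prepare a control with wild-type SIC1 behind the same promoter and marker. Arrest all strains in G1, induce them equally, release them, and follow DNA content by flow cytometry. Use all three transformants, and blot for Sic1 so that you can relate replication timing to protein levels.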